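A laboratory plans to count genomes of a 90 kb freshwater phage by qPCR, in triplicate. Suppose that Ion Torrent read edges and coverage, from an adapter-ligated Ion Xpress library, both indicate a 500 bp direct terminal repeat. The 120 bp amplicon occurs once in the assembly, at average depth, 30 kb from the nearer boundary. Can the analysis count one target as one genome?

False peaks from transposase bias are the familiar concern, but this library is made by ligation.

More relevant is that the map rests on two signals with one origin, which may therefore err in unison. Two antibodies can likewise endorse the wrong band on a blot, probably because they recognise the same stretch of protein. In these libraries, peak and step can both fall about 75 bp inside a true terminus, so the repeat length is a likely minimum until run-off sequencing fixes the ends.

To alter the count, however, the overlooked part of the repeat would have to contain the amplicon, giving two targets per genome. This amplicon is 30,000 bp away, some 400 times the size of that error, and has single-copy coverage. The repeat may well exceed 500 bp without affecting the answer. Run the triplicates as planned, and count one genome per target.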